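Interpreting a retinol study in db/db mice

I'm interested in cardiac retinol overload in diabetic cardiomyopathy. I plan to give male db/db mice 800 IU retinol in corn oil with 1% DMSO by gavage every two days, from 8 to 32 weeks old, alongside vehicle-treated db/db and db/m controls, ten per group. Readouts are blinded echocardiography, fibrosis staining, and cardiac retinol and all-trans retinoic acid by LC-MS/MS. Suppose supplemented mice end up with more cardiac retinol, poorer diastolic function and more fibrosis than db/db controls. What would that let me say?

The obvious reading is that extra retinol accumulates in the diabetic heart and worsens its cardiomyopathy.

Could the treatment procedure explain that instead? Twenty-four weeks of gavage and corn oil could affect a mouse, but your db/db controls receive both, along with the same DMSO, so those cannot readily account for the gap. Blinding protects the echocardiography, and fibrosis provides separate structural support. The real limit concerns mechanism. Oral retinol reaches the whole animal, so it could harm the heart partly through the liver or circulating lipids, and raised cardiac retinol alone would not identify the route.

The main reading holds. You could say that chronic retinol supplementation raises cardiac retinol and aggravates diastolic dysfunction and fibrosis in male db/db mice, with the db/m group showing how much disease diabetes and obesity had already produced. That is consistent with cardiac overload contributing to the damage, and your retinoic acid measurements will show whether the active metabolite rises or falls alongside it. Claiming that retinol within the heart is itself responsible would take a heart-specific manipulation.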